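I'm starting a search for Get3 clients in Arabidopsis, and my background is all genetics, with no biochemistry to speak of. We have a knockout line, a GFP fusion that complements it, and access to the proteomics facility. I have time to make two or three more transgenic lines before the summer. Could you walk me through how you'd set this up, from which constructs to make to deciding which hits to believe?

I'd combine GFP pulldowns with a search for proteins depleted from knockout membranes, since the strongest candidates will both bind Get3 and depend on it. Arabidopsis has three paralogues, and I'm assuming yours is cytosolic GET3a.

Make these lines with the same promoter and tag, in the knockout:

- An ATPase-dead version, equivalent to yeast D57N, should trap clients that wild type releases quickly. Check the plants early, as it may be toxic, and use an inducible promoter if so.
- The same trap with aspartates in its hydrophobic groove should lose most clients but keep many machinery partners. Choose residues by alignment with published yeast mutants.
- Free cytosolic GFP identifies background. Borrow this line if you can.

Choose two independent lines per construct with similar expression by western blot, and pilot with your existing fusion meanwhile.

Grind 1 to 2 g of ten-day seedlings in liquid nitrogen. Add two volumes of cold 50 mM HEPES pH 7.5, 150 mM potassium acetate, 2 mM magnesium acetate, 10% glycerol and protease inhibitors. Leave out detergent, which can strip clients from Get3. Spin out debris, then membranes (100,000 g, 30 minutes), and bind the supernatant to 25 µl of GFP nanobody beads for an hour at 4 °C. Wash four times and blot to confirm bait recovery.

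Agree on bead submission with the facility beforehand, and send four independently grown replicates per line for label-free analysis. Send wild-type and knockout membrane pellets too.

Believe hits that are enriched over both GFP and the groove mutant (start with twofold and 5% FDR) and have a single transmembrane segment near the C terminus, with no signal peptide. SYP123 is a reported client to look for, though it is specific to root hairs. Small proteins are easily missed, and backup pathways can mask dependence, so absence proves little.

Keep a second list of tail-anchored hits that are enriched over GFP but stay with the groove mutant. In human Get3 (TRC40), the aspartate mutant L190D/I193D still binds some golgins with a histidine in the middle of the transmembrane segment, possibly through charge attraction. This may not hold in plants, but check your hits for that residue. Before calling any groove-independent, test the trap with lysines in place of the aspartates, as loss of binding would point to the groove after all. That could be your third line if you borrow the GFP control.

Finally, test your best five with N-terminal fluorescent tags, looking for mislocalisation or loss in the knockout that complementation rescues.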